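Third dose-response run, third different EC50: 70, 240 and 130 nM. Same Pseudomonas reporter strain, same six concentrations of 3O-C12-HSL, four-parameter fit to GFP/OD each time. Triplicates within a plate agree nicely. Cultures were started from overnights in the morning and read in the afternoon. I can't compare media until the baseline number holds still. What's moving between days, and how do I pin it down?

My bet is growth state, since the las response depends on cell density and time since stationary phase. I'd tighten things in this order:

1. Standardize the cells and timing. Dilute a 16-hour overnight 1:100, grow to OD600 0.3, induce at 0.05 and compare kinetic reads at the same OD and time since induction. GFP can take hours to level off, depending on the setup, so check low and high doses before choosing an endpoint.
2. Control the HSL. Use single-use DMSO aliquots, fresh dilutions and 50 mM MOPS at pH 7, because alkali opens the lactone.
3. Anchor the fit. Six points barely constrain four parameters, so use ten threefold dilutions from 10 µM plus a solvent control. Confirm saturation, then add points around the midpoint.

First, check whether your existing curves plateau, since even 1 µM may not saturate and fitting alone could explain this. Then cross two culture ages with two independent dilution series on one plate to see which matters. If twofold scatter persists, run the media side by side and report EC50 relative to a reference medium.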